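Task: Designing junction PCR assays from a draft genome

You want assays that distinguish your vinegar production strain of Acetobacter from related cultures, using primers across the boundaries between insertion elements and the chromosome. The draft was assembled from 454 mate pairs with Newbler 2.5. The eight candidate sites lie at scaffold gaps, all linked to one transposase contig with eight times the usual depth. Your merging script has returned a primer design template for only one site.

Likely cause: The script probably requires overlaps to reach the contig ends. A contig combining eight copies can terminate in the flank of one, leaving a mismatching tip at the other seven. Forcing those joins could put your primer in DNA from the wrong site, and concatenating would duplicate any overlap.

Remedy: Rebuild the templates before choosing primers. Run BLASTN on both strands with the last 1,000 bases of each flank against all contigs. As starting thresholds, use over 95% identity and an E-value under 1e-10 for the aligned portion. Accept properly oriented matches leading into the gap despite a leftover repeat tip. No maximum tip length is established, so examine each and check whether it matches the flank at the site that worked. Delete the conflicting tip, preserve the local flank, and write the overlap once.

Verification: Compare each fill with its mate-pair distance, remap the reads, and reconsider junctions covered by fewer than about five. Design one primer in the unique flank and one inside the element proper, then test them on your strain and its relatives.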